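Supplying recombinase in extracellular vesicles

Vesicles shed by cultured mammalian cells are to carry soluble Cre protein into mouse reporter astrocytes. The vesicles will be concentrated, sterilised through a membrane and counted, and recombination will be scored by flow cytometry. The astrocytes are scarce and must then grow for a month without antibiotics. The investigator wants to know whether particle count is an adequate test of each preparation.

A recombination signal arises when a vesicle delivers active Cre, whereas a particle count includes loaded and empty vesicles alike. The count therefore cannot establish that protein delivery has survived processing.

Even a functional titre can mislead. When baculovirus is passively loaded with mCherry in Sf21 cells, filtering the concentrate severely reduces protein delivery to HEK293T cells while barely lowering gene delivery. For vesicles the effect is untested and should be treated as a risk.

The default is to filter only the dilute conditioned medium and work aseptically afterwards. Because losing the final sterile barrier is costly for these cultures, a comparison is worthwhile. Filter half of one concentrate, count both halves, and apply equal, non-saturating volumes to an expendable Cre reporter line. Harm to cargo delivery will appear as recombination falling much further than particle count. An equal fall calls only for a larger dose, and unchanged readings justify keeping the filter.

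Plan for the disproportionate fall, and on seeing it give the astrocytes aseptically prepared, unfiltered concentrate.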